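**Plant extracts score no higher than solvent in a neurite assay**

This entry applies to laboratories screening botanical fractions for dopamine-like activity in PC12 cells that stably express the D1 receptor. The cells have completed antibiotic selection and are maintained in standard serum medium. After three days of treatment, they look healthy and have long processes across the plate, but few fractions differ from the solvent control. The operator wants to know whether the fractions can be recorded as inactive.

PC12 cells release dopamine, which apparently activates the introduced D1 receptor even after stable selection. The resulting outgrowth can conceal active fractions, so retest them. Maintain and plate cells in 10 µM haloperidol to block the receptor. Wash thoroughly the following day, then deplete dopamine by keeping 10 µM reserpine in both extract and solvent wells for 48–72 hours. Subtract the solvent wells' neurite length per cell from each fraction's value. These doses come from one line, so confirm that the agonist SKF81297 (10 µM) restores outgrowth before calling anything inactive.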